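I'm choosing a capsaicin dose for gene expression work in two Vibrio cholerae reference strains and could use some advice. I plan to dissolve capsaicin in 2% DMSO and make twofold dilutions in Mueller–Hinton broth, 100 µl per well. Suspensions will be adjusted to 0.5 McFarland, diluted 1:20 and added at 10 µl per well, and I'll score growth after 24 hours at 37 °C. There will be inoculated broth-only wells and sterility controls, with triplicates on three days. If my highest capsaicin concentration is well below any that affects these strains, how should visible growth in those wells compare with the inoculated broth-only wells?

The capsaicin wells should look just like the inoculated broth-only wells, with clear turbidity throughout the dilution series for both strains. The sterility controls should stay clear.

The only other difference between those wells is the DMSO, which can inhibit bacteria, but preventing visible growth generally takes something approaching 10% or more. Your solution starts at 2%, so the first twofold dilution brings it to about 1%, and each further step halves it again. Even the undiluted 2% should allow V. cholerae to grow well. Each well starts at roughly 5 × 10⁵ CFU/mL and has 24 hours to reach a dense culture, so any slight slowing by the solvent would be invisible by the time you score it.

You would record the MIC as greater than your highest tested concentration, and any dose in the series would count as subinhibitory by this assay when you choose one for the expression work.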